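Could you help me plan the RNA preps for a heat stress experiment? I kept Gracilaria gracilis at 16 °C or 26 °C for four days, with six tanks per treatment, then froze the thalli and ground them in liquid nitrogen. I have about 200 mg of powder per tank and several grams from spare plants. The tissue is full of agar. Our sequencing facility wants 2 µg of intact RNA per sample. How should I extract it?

The usual choice for polysaccharide-rich tissue is CTAB with lithium chloride precipitation, but its long handling loses much of the RNA from agar-producing reds. Its advantage lies mainly in phenolic-rich browns. For Gracilaria, expect quick guanidine lysis and a silica column to recover roughly four or more times as much, generally more intact. Agar alone does not justify a specialist kit either.

1. Vortex 150–200 mg of frozen powder for one minute in 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA.
2. Centrifuge at 15,000 g for five minutes at room temperature.
3. Mix the clear supernatant with an equal volume of absolute ethanol and load a silica RNA column.
4. Spin at 8,000 g for one minute. Wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol, spinning likewise.
5. Spin dry at 13,000 g for five minutes, elute in 20 µL of water and treat with DNase.

The evidence covers few species, so first run your spare powder in triplicate, looking for a 28S/18S ratio of at least 1.0.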